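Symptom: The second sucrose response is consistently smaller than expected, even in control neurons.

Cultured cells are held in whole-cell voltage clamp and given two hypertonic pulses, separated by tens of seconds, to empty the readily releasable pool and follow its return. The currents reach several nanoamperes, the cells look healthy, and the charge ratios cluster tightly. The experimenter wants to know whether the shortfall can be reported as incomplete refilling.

Possible cause: The first pulse may have raised access resistance, which cuts the driving force during the second response. A rough doubling within 40 s is possible, though that figure is not widely confirmed and needs checking on your rig. Tight clustering is no reassurance, because an artifact can be reproducible.

Diagnosis: Deliver a 5 mV hyperpolarizing step about 100 ms ahead of both pulses. Access resistance equals the step divided by the capacitive peak. Readings taken only at break-in and at the end can miss a temporary rise. Multiply each response's peak by its uncompensated resistance R, and compare this error with the driving force V. If it is negligible, look elsewhere.

Remedy: Use stable compensation and preset exclusion limits. As a sensitivity check, convert current magnitudes to I/(1 − I × R/V) before removing the plateau and integrating. If recovery is lowest where current times resistance rise is greatest, see whether partial block with a slowly dissociating antagonist improves it.

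Reporting: Give both resistances and their ratio for each group. Use uncorrected recovery only to compare groups with similar currents and resistance changes, and avoid calling it the fraction refilled.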